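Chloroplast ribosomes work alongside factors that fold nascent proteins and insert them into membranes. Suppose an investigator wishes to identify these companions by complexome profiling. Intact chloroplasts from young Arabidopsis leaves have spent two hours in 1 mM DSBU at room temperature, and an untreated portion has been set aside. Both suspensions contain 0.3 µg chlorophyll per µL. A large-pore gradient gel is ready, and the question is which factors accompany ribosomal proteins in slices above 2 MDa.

Solubilize both suspensions in 1% SDS by adding an equal volume of 2% SDS in imidazole extraction buffer at pH 7.0. Once the organelles have been cross-linked, extraction limits what can be seen, and covalent bonds take over the task of preserving associations. Choosing digitonin for its gentleness sacrifices much of the sample. Turning to dodecyl maltoside recovers chiefly the smaller complexes.

Allow 20 minutes at room temperature, followed by a two-minute spin at 20,000 × g. Each lane receives the equivalent of 20 µg chlorophyll. Electrophoresis proceeds entirely without Coomassie, with 0.1% SDS in the cathode buffer maintaining the charge on the proteins.

Send the slices for analysis even if staining is weak, because it can understate the MS signal. A convincing candidate follows the cluster of ribosomal proteins, loses its high-mass peak in the untreated portion, and ideally shows a cross-link to a ribosomal subunit. Its position gives only an apparent mass, and its recovery says nothing about whether the particle is natively folded or able to translate.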